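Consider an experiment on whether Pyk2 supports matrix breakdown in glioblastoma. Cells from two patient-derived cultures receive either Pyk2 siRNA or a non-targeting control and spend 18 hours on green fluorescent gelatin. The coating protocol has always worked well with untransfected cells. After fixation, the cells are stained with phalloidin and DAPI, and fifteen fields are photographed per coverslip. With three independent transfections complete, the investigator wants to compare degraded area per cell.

The natural first move is to set a threshold on the controls and count every dark pixel as digested. However, Pyk2-depleted cells can pull, fold and tear a coating that control cells leave in place. Bare glass is dark however it was exposed, so tears inflate the knockdown value and can hide or reverse an inhibition. Because digestion may occupy only a few percent of a field, one tear can rival the entire signal. The two must be separated before thresholding.

1. View the raw gelatin beside phalloidin in every condition, before any flattening.
2. Write down scoring rules and apply them to coded images. Digestion usually gives dark dots or patches without bright rims, often near actin puncta. A sharp-edged gap beside bright, bunched or wrinkled gelatin suggests tearing, particularly near strong stress fibers. A gap outside a cell is not necessarily a digestion trail.
3. Outline tears and folds, and remove them from both the background estimate and the degradation mask. A size filter is insufficient, since digested spots merge.
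4. Set one threshold from intact gelatin and clear digestion. Divide each coverslip's degraded area by the nuclei in the same scorable regions.
5. Record the percentage of cells with actin puncta over degradation spots. Keep both measures, since area can change while this percentage holds steady.
6. Report torn area and the fraction of cells excluded per condition. Exclusion may remove the most affected cells, so compare results with and without it across transfections. Call a condition unquantifiable if its tears and digestion are inseparable.

The evidence for tearing is qualitative, and these rules are unvalidated. Check doubtful gaps by repeating the assay with the metalloprotease inhibitor GM6001, which should largely remove digestion while tears persist. Cortactin or Tks5 staining helps confirm invadopodia. If tearing dominates, pilot shorter incubation or stronger crosslinking in all groups. If no group has folds or tears, ordinary thresholding suffices.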